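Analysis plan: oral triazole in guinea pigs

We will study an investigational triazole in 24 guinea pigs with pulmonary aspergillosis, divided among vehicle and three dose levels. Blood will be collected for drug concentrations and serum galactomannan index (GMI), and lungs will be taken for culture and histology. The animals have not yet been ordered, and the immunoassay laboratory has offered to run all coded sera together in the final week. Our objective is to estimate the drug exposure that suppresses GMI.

Baseline sera will be assayed and read before allocation and inoculation. Some uninfected rabbits have persistently high GMI, which mimics treatment failure and tends to inflate exposure targets. That evidence is thin and may not extend to guinea pigs, so we will test our first delivery before buying many reserves. Waiting until the final week would leave affected animals irreplaceable, and baseline subtraction cannot recover changes hidden near assay saturation.

**Screening.** If a fraction p fail, we expect to screen 24/(1 − p) animals, or 36 if a third fail. We will assay during acclimatization, before any surgery, using a prespecified cutoff that starts from 0.5 and is checked against our uninfected animals. Positives will be rebled and replaced if persistent. Testing will be repeated within a day before inoculation, and randomization will await the results. Any positives will prompt testing of feed, bedding, fluids, and antibiotics.

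**Sampling and exclusions.** Sera taken before the first dose, every one to two days thereafter, and at euthanasia will be batched and blinded. Positivity first appearing after inoculation will not justify exclusion. A baseline-positive animal dosed in error will lose its GMI data but retain its pharmacokinetic, culture, and histology data. Exclusions will be decided blind to treatment and reported by group.

**Modeling.** A linked pharmacokinetic-pharmacodynamic model will estimate each animal's exposure, final GMI, and area under the GMI curve. For both responses we will fit E = E0 − Emax × X^H/(X50^H + X^H), where E0 is the untreated response, Emax the maximal reduction, X exposure, X50 the half-maximal exposure, and H the slope. Separate dose fractionation will determine the exposure measure, and a licensed drug's effect at human exposures will provide the benchmark.

**Checks.** We will verify that controls start low and rise, review baselines and lung findings for flat, high profiles, and refit with excluded animals restored.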